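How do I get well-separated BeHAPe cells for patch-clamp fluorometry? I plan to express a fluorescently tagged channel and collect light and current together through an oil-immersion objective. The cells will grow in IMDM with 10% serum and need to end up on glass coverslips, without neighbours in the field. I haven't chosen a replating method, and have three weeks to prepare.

**Best answer:** Replating will change both the forces on your cells and the fluid around them shortly before you measure them. Cells can respond quickly to either, so what looks intrinsic may be something you induced. In calcium imaging, merely washing astrocytes into serum-free saline can erase a genotype difference, probably through lipoprotein loss. Your equivalent is the resuspension, and a damaged surface could lead you to reject a perfectly good tagged construct.

With BeHAPe, fresh medium and trituration cause blebs that obstruct gigaohm seals. Use your lead time to make conditioned medium: grow to confluence, wait a week, and filter at 0.22 µm. A day after transfection, lift with Versene, wash and resuspend in that medium, and put the cells through 10 µm nylon mesh. Pipette as little as possible, and plate sparsely in conditioned medium overnight. The established surface is plastic, so first compare blebbing on glass and plastic. Then complete focusing, sealing and recording within about 30 minutes in bath.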